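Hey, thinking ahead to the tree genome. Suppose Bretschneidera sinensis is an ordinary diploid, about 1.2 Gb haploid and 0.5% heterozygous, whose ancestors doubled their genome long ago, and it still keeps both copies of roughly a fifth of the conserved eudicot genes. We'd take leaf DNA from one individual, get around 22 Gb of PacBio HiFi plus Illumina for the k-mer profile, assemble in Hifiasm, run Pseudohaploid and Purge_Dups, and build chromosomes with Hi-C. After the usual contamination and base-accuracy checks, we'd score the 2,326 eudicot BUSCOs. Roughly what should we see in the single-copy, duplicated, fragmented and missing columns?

I'll start with the biology. If a fifth of these genes survive in two copies, that is about 465 of the 2,326. BUSCO calls a gene duplicated when it finds more than one complete, well-scoring copy, so most retained pairs should land in that column even in a perfect haploid assembly.

Could uncollapsed alleles inflate that figure? At 0.5% heterozygosity, Hifiasm will often distinguish the haplotypes, and some alternate sequence may initially enter the primary assembly. But alleles that are about 99.5% identical, at roughly half the usual depth, are just what the purging is designed to remove. To add even five percentage points, leftover haplotigs would have to carry nearly 120 BUSCOs through both purging steps and Hi-C scaffolding. I'd expect more like a point or two. An assembly near the k-mer size estimate, with duplicated genes at full depth, would confirm that.

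I also wonder about the opposite error, purging real paralogues. Copies from an ancient doubling should be far more divergent than alleles, especially between genes, and each has full read depth, so losses should be small. Coverage is about 18-fold, or ninefold per haplotype. That is modest for complete phasing, but enough with HiFi to recover nearly all the gene space in a primary assembly.

So I'd expect roughly 97 to 99% complete, with about 78% single-copy (around 1,815 genes), 20% duplicated (around 460), under 1% fragmented (around 15) and 1 to 2% missing (around 35). The duplicated share could slip a few points if some second copies have diverged too far to score. I would read that high duplicated column as the expected legacy of the old genome doubling, and I wouldn't purge harder to lower it.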